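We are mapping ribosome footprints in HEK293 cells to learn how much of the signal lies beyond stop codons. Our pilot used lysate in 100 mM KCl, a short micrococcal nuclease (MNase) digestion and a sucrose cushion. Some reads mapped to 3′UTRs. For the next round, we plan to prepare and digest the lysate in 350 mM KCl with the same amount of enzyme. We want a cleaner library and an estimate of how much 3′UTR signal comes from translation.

The usual approach treats high salt as a wash and calls whatever remains translation. It overlooks that the salt is present while the nuclease cuts.

Consider how a read arises. A fragment must stay bound and also escape destruction. If U, C and F count surviving 3′UTR, coding and 5′UTR fragments, then:

3′UTR share = U / (U + C + F).

The 3′UTR fragments tolerate salt, so washing removes little of U. Digestion, however, depletes U faster than C, so the share falls as cutting proceeds. If salt slows MNase, which is plausible but unproven, more of U survives. Expect a higher share at 350 mM than at 100 mM, up to about a quarter with mild digestion.

The procedure follows from this.

1. To retain the signal, start with 350 mM KCl, 5 mM magnesium, 5 mM calcium and about 100 units of MNase for 40–60 minutes at room temperature. To reduce it, lower the salt, digest harder or use RNase I. Avoid high-salt MNase if you need reading frames.
2. Split one lysate and titrate MNase at both salt concentrations, keeping detergents constant. A gap that closes at matched digestion points to enzyme activity.
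3. Judge matching by sucrose gradients, footprint lengths and the 18S rRNA share. RNase I is no neutral reference, since it can damage small subunits in high salt and favors short transcripts.
4. Calculate the share. For genes with at least 100 reads, compare it with 3′UTR length divided by transcript length before claiming regulation.
5. Look for short fragments whose density fades gradually past downstream stops, which argues against readthrough.
6. Test origin by purifying tagged ribosomes, searching for binding-protein motifs and adding foreign RNA before digestion. Ribosome association alone does not establish translation.

This picture rests on one laboratory's work, and results elsewhere are mixed, so check the effect with your own titration.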